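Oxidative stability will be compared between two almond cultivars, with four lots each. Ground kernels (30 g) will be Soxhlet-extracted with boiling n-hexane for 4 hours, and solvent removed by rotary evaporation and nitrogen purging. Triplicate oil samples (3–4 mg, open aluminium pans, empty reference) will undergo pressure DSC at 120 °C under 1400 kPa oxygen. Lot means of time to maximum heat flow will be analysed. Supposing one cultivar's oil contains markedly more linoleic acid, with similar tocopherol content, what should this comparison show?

The measurement depends on the oil's fatty acids and antioxidants reaching the pan in a comparable state. Hexane recovers most of the triacylglycerols and tocopherols from ground kernels, leaving behind most of the polar skin phenolics and some phospholipid. Any oil left in the meal should have much the same fatty acid composition as that extracted. Your result will therefore describe the oil, and only indirectly the shelf life of whole nuts.

The step most open to question is the four hours in the boiling flask, where oil could form hydroperoxides and consume tocopherol, shortening the later oxidation time. However, the flask stays near 69 °C for most of the run, hexane vapour displaces much of the air, and the tocopherols are there to protect the oil. Taking a rough doubling of rate per 10 °C, four hours there equals only about seven minutes at 120 °C, even before allowing for the far lower oxygen supply. Against oxidation times likely to be roughly an hour or more, that is small. Both cultivars get the same treatment, and any extra damage to the more unsaturated oil would slightly widen the gap without reversing it.

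Evaporation and nitrogen purging then remove hexane while leaving the triacylglycerols and tocopherols. In the open pan, antioxidant could in principle evaporate, but tocopherols are barely volatile at 120 °C, particularly under pressure. A 3–4 mg film is well supplied with oxygen, so the heat flow peak reflects rapid oxidation once antioxidant protection is exhausted.

You should see a shorter time to maximum heat flow for the cultivar richer in linoleic acid, meaning lower oxidative stability. Linoleate's bis-allylic hydrogens make it oxidise roughly ten or more times faster than the oleate it usually replaces, although the difference between whole oils will be much smaller. With similar tocopherol content, your comparison of lot means should show this as planned.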